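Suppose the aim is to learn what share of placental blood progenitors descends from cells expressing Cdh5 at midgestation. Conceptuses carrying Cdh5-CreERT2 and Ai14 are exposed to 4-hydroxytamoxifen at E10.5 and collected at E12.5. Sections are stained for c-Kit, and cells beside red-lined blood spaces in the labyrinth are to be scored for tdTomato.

A counting rule can be derived by asking which cells produce each signal.

The reporter appears in fetal endothelium and its blood progeny, but also in sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I. The intervening MCT4-positive syncytiotrophoblast II lacks it. Hence a red lining can enclose either maternal or fetal blood.

Those giant cells also express c-Kit strongly. A red, c-Kit-positive cell bulging from a red wall can therefore be trophoblast, however much it resembles a budding progenitor.

Two further criteria are needed to separate them: nuclear RUNX, and a location inside a fetal vessel identified by CD34 or Endomucin. Let N be all c-Kit-positive cells meeting both criteria, selected with the red channel hidden. Let R be those that then prove tdTomato-positive. The labeled share is R/N, and should be around 0.7.

That expectation is provisional because the evidence is modest. Check the trophoblast pattern yourself with confocal images of MCT1, MCT4 and tdTomato. Finally, since the pulse also reaches aortic endothelium, R/N cannot show that the progenitors arose in the placenta.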